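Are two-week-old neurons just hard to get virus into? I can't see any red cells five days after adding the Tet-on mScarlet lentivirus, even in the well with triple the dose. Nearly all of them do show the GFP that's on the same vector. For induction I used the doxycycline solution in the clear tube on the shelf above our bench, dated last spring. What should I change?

Your virus got in, as the GFP shows. The likeliest problem is the doxycycline, which degrades in solution over months at room temperature in the light.

1. Make fresh doxycycline hyclate at 1 mg/mL in water, filter sterilise it, and freeze aliquots in the dark at -20°C. Add 1 µg/mL to your existing wells and replenish every 48 hours. Expect red cells within one to three days.

2. Check that the vector encodes rtTA. Many Tet-on systems need a second virus to supply it, in which case you'll need to co-transduce.

3. Confirm that your microscope detects a known mScarlet or mCherry sample.

4. In parallel, transduce HEK293T cells and add fresh doxycycline, provided the rtTA promoter is active in them. If they stay dark too, sequence the plasmid. If only the neurons stay dark, suspect weak rtTA expression or silencing of the Tet promoter, and try transducing and inducing earlier or driving rtTA from synapsin.

Stay with your original virus dose, since it already reaches nearly every cell.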